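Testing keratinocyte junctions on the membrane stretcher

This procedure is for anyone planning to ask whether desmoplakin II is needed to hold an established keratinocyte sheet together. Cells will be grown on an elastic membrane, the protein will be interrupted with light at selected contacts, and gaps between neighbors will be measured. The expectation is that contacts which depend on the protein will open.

1. Use AsLOV2(V416L)-Zdk2, since the pair works in desmoplakin II. Photocleavable PhoCl is a riskier choice: in fibroblast talin, it fails to collapse cells under intense violet light, whereas the pair often does so within tens of seconds under weak blue pulses.

2. Split at an insertion-tolerant site, making N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment. Confirm that null cells need both for rescue in darkness, so that function depends on their binding.

3. Observe at 514 and 561 nm, because 488 nm promotes release.

4. Pulse repeatedly at 458 nm, starting around 3.2 mW/cm² with four scan iterations. Repetition counters rebinding.

5. Treat light-insensitive AsLOV2 (C450A/L514K/G528A/L531E/N538E) identically to expose effects of light alone. Dim the pulses if it responds.

6. Check color separation against baseline and unlit contacts to confirm release. Overlap is inconclusive.

7. Stretch both test and control sheets during illumination. This step is decisive, because illuminated desmoplakin junctions break only when pulled. Judge whether the linkage is needed from stretched contacts with confirmed release, never from an intact resting sheet.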